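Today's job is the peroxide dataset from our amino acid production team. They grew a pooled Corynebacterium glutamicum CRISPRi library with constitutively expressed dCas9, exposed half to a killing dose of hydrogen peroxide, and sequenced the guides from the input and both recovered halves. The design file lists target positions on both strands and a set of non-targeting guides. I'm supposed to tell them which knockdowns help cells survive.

I should check the ribosomal genes first, because their strong, coding-strand guides probably disappeared before treatment. Guides pairing with the template strand repress mildly enough to persist, and in genes this dosage-sensitive they act as partial loss-of-function alleles. Discarding them would hide hits, and calling them controls would skew my null.

I'll score them separately as log2(peroxide/untreated) frequency ratios and plot them by function against non-targeting guides. I predict that translation genes rise together, though the evidence comes from antibiotics in one species. Flat results won't exclude a role, and enrichment needs confirming with absolute colony counts.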